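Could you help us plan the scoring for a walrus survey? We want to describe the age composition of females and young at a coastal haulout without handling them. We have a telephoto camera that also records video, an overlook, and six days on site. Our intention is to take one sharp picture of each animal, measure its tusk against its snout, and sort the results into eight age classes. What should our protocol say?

These data arise when a camera projects a tusk onto a flat image. Its apparent length is its true length times the cosine of its tilt out of the image plane. At 25 degrees it loses nearly a tenth, enough to cross a class boundary. Such tilt is hard to see in an isolated picture, so your plan would tend to make animals too young.

1. Cover the entire herd, because dependent young gather near the water, particularly after the first day.

2. Select animals randomly from a reference frame, with about 40 seconds of video before and after it.

3. Spend most of your effort comparing frames. Follow each animal as its head turns, even if the first view looks fine, and choose the frame with the tusk most nearly perpendicular to your line of sight.

4. Divide tusk length by snout width for frontal views or snout depth for side views. Female classes of 2, 3, 4–5, 6–9, 10–15 and over 15 years begin at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27 for width, and 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13 for depth. Identify calves and yearlings by body size.

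5. Place unmeasurable animals by eye in 0–2, 3–5 or 6+ years where possible. Omitting them would disproportionately remove the youngest.

6. Score a subsample on both the first acceptable frame and the best one. By initial class, report the proportion reassigned and the mean signed change with a bootstrap interval. Merge unstable classes.

If you come home with only single pictures, emphasize the three broad groups, disclose the likely underaging, and avoid reading a bulge at middle ages as strong recruitment. Evidence on the size of the bias is thin, which is why step 6 matters. Even ideal views leave considerable natural overlap between ages 4–5 and 6–9.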